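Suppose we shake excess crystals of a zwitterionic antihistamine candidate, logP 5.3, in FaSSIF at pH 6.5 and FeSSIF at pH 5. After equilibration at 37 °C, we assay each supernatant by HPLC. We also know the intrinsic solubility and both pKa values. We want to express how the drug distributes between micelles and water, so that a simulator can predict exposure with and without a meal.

The assay counts neutral and ionized drug, each in water and in micelles. Call the aqueous concentrations S0 and Si.

Define each partition coefficient as drug per mole of bile salt divided by drug per mole of water. For neutral micellar concentration Mn, bile salt molarity B and W = 55.6 M, this gives Kn = (Mn/B)/(S0/W). Hence Mn = S0·Kn·B/W. Treating ions likewise and summing yields:

S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W)

Nothing here describes micelle composition, so the coefficients belong to the recipe used. Intestinal micelles contain fatty acids, which ours lack. If oleic acid halves fasted solubility, as it can, B stays fixed and the coefficients must absorb the change. Our original values would then overpredict fasted exposure and understate the food effect.

It follows that we should measure both media with and without oleic acid plus cholesterol, then solve for Kn and Ki separately within the standard and supplemented pairs. Pooling would force one prediction onto different solubilities.

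Check both fits against fed measurements at pH 6.5 and 7, where the lipid effect may reverse. Since supporting evidence is sparse, prefer the supplemented coefficients only provisionally, pending fasted clinical exposure.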